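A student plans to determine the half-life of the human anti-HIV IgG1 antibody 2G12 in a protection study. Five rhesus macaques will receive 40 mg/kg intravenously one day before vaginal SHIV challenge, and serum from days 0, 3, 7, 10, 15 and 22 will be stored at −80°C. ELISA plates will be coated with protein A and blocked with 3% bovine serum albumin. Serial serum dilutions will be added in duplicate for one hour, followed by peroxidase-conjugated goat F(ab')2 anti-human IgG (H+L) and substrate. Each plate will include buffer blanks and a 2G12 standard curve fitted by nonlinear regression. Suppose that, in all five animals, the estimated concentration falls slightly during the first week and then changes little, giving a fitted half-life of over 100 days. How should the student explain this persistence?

Let's compare what lands on the plate. Our standard contains only 2G12, whereas the serum also contains roughly 10 mg/mL of macaque IgG. Protein A captures both, and polyclonal anti-human IgG (H+L) cross-reacts strongly with macaque IgG unless specifically adsorbed against it. Buffer blanks cannot subtract that signal.

Is it large enough to matter? With roughly 40 mL of plasma per kilogram, our dose gives a peak near 1 mg/mL, which then falls. Endogenous IgG starts about ten times higher and is continually replenished. Even at 20% relative detection, it would outweigh the peak 2G12 signal, and dilution leaves that ratio unchanged. We would expect a small early fall as 2G12 distributes and clears, followed by a plateau of host antibody.

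Could FcRn recycling explain real persistence? For ordinary human IgG1 in macaques, it supports half-lives of roughly one to three weeks, far short of 100 days.

The student should therefore attribute the plateau to endogenous macaque IgG and discard the fitted half-life. We can confirm this with pre-infusion or untreated macaque serum, which should read nearly as high. We should then reassay the stored samples on plates coated with a 2G12-binding gp120 or an anti-idiotype antibody, using standards in naive macaque serum, and refit the elimination phase.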